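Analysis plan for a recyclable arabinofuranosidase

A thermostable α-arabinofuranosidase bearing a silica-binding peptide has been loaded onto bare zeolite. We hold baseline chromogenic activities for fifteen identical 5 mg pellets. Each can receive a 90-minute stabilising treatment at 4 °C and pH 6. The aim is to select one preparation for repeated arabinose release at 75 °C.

Most people would try 0.5% glutaraldehyde, rinse with buffer and accept an active pellet as success. That test would pass even with no crosslinks, since the peptide resists rinsing. On an amine-free mineral, proteins must be linked to each other, and so mild a treatment can leave about half the activity elutable.

We will therefore assign three pellets each to 0%, 0.5%, 3%, 6% and 10% final glutaraldehyde in 100 µL, expecting to need the top of that range. After treatment and washing, aliquots will undergo three five-minute challenges at room temperature with 1 M betaine, pH 6.

The primary outcome will be pooled eluate activity divided by starting activity. The 0% group must release enzyme for the test to count. Total recovery will be eluate plus particle activity, divided by starting activity, with low values suggesting inactivation or diffusion limits.

We will select the lowest concentration giving undetectable elution with activity preserved. The range is necessary because 10% is not an established optimum. The selected preparation will then be cycled on arabinan beside the 0% group.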